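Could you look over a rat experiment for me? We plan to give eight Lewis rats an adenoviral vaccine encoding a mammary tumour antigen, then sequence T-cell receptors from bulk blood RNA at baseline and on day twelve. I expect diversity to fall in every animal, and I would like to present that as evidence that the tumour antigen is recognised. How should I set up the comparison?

Add controls before relying on that fall. In mice, a first dose of empty lentiviral vector cuts blood receptor diversity about tenfold, much as the vaccine does, so assume your vector could lower it too. Sequence a few rats each given vaccine, matched empty vector or buffer, on both your sampling days. A fall confined to vaccinated rats supports an antigen effect, while one with buffer implicates handling or library preparation. If empty vector also lowers diversity, compare highly expanded clonotypes and individual β-chain segments. Attribute to the tumour antigen only what exceeds the empty-vector change.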